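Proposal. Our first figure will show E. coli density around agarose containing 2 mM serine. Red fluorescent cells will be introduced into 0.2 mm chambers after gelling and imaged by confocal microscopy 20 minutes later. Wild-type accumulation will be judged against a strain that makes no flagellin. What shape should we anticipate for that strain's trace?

Review. Being unable to seek a source doesn't ensure being evenly spread around it. Liquid introduced beside a stationary object probably leaves a cell-free coating in place, and diffusion alone fills it very slowly.

In 20 minutes these mutants diffuse only about 20 µm. Anticipate a trace that is near zero at the gel and climbs to a plateau. That dip could be misread as repulsion, and would magnify the wild type's apparent accumulation.

No general width is established for this empty band, so measure your own, as the distance from the gel boundary to half the plateau density, using bins of 10 µm or less. For the figure's baseline, plot unresponsive swimmers at the same time point: a serine-receptor mutant with serine, and wild type with buffer alone. Normalise each to its plateau and judge accumulation against them.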